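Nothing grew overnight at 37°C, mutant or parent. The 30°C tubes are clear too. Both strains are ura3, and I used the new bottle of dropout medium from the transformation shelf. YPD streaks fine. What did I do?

You most likely picked up medium lacking uracil. It's a standard choice for selecting transformants, and ura3 strains can't grow in it without a URA3 marker. That explains why both failed at both temperatures but grow on YPD.

Check the label, then add uracil to 20 mg/l, which is 1 ml of sterile 2 mg/ml stock per 100 ml. Do this in an aliquot so the shared bottle stays selective. Inoculate the parent from your fresh streak into medium with and without uracil, plus liquid YPD, and leave them overnight at 30°C. Rescue by uracil settles it.

If only the YPD tube grows, check these:

- The bottle may lack something else your strains need, such as leucine, histidine or tryptophan. Compare the recipe with the full genotypes and supplement accordingly.
- Glucose may have been left out for addition after autoclaving. It should be 2%.
- The nitrogen source may be missing. Yeast nitrogen base without ammonium sulfate, used at 1.7 g/l, needs 5 g/l ammonium sulfate added.

To avoid losing another day, start both strains tonight in synthetic complete, or YPD if you don't need defined medium. If they were meant to carry a URA3 plasmid, go back to the selective transformation plates, since growth on YPD doesn't show that it's there.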